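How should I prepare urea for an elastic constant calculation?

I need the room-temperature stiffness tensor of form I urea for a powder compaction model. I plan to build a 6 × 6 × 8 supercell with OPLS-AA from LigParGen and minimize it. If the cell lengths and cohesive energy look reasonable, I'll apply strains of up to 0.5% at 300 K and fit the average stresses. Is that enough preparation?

No, because those checks can pass for a model that doesn't hold the crystal together. LigParGen's urea and tabulated OPLS-AA share little more than a name in practice. With LigParGen, the minimized lengths can be within a few percent of experiment, yet form I can collapse into a dense amorphous solid at 300 K, still with a believable cohesive energy. The collapse is known from just one visually judged example, so look for it in your own supercell. If it happens, your fitted stiffness would describe a disordered solid.

Run the unstrained crystal for about 10 ns at 300 K and 1 atm with both the generated and tabulated parameters, letting all three axes scale independently. Watch the trajectories. The experimental arrangement should persist, the lengths should fluctuate near measured values, and a should equal b on average. If both fail, recheck the setup and try GAFF-D3. Solution density and diffusion provide a further test, since LigParGen also makes aqueous urea too dense.

Tabulated OPLS-AA and GAFF-D3 both keep form I, though they overestimate its density. Use either complete set, and apply strain only after the packing passes.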